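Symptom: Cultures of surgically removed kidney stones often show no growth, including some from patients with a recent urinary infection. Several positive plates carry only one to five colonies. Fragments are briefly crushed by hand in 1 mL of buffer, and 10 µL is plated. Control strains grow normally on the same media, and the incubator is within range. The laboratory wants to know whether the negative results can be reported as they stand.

The usual response is to blame antibiotics and accept the negatives, but that assumes crushing released whatever survived. Plates with so few colonies show that you are working near the detection limit, where one colony equals 100 CFU/mL. Organisms left in coarse grit can turn such a plate blank, and brief hand grinding may miss around one positive stone in four.

Remedy: Reprocess retained material by bead beating. Place a weighed fragment in a reinforced tube with metal beads and 1 mL of sterile buffer. Run one 15-second cycle at about 8,000 rpm, adjusting to the shortest run that produces a slurry. So brief a cycle appears to gain more through release than it loses through killing. Plate 10 µL each on blood and MacConkey agar, incubate at 37°C in 5% carbon dioxide for 48–72 hours, and identify every colony type.

Verification: Compare new isolates with processing blanks and urine cultures. The expected gain rests on limited evidence, so confirm it on split fragments of equal mass. Anaerobes and some fastidious organisms will still go undetected.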